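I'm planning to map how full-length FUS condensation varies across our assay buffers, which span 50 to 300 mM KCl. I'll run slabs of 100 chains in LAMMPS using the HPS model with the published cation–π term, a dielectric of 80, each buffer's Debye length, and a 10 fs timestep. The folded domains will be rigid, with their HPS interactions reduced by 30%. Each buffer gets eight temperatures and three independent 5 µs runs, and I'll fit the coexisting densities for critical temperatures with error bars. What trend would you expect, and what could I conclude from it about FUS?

I would expect a nearly flat trend, largely because of what happens to KCl in this model. In your buffers, the ions can associate with side chains, partition between phases, compete with cation–π contacts and alter hydration. In the simulation, they become only a Debye length, falling from about 1.36 to 0.56 nm and acting solely between charged residues. The hydropathy and cation–π terms stay identical in every buffer.

That matters for FUS because much of its cohesion comes from arginine–tyrosine and other aromatic contacts, and its tyrosine-rich domain is almost uncharged. Your dominant attraction is therefore insensitive to salt by construction. What remains is screening of the repulsion from a modest net positive charge, offset by screening of attractions between opposite charges. The critical temperature might rise slightly with salt, though I am less sure of the sign than of the shift being small. Real FUS could meanwhile become considerably more soluble across the same range.

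The timestep is conventional, and the rigid domains and their 30% scaling are common to all buffers, so they are unlikely to create a trend. Having only 100 chains will make dilute densities noisy, but critical temperatures should still be estimable. Your replicates could thus put tight error bars on a result that mainly reflects the force field. A flat line would not show that FUS is insensitive to salt, or that its cation–π contacts resist screening.

I would cut the simulations to the 50 and 300 mM endpoints and report their difference only as the contribution of charge screening within this model. For the map across your buffers, measure the saturation concentration directly, by spinning down condensates at your assay temperature and quantifying the FUS left in the supernatant.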